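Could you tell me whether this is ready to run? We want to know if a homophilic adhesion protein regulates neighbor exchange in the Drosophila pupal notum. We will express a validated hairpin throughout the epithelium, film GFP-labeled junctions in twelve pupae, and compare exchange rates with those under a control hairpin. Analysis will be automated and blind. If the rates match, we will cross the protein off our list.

The imaging is ready, but the rule for crossing it off is unsafe, because your treatment reaches all the interacting cells alike. Where a choice depends on one partner being more attractive than another, a general reduction can leave the order of preference unchanged.

A notum cell giving up one contact for another may be making such a choice. Your knockdown could then yield ordinary rates even though the protein can sway the exchange. In the retina, Hibris depletion across all four cone cells does little, while depletion in just the anterior and posterior pair causes failures, probably by unbalancing adhesion. Whether your protein behaves similarly needs checking.

Add a cross that expresses the same hairpin in small, marked clones, so that depleted cells meet normal ones. For each quartet, note which cells carry the marker, including those immediately outside it. Analyze separately the cases with depletion in the separating pair, the approaching pair and the surrounding cells, distinguishing one member of a pair from both. Compare how often each class stalls with unmarked regions of that notum and with the tissue-wide knockdown. Keep the protein on your list until those classes are well sampled and also look normal.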